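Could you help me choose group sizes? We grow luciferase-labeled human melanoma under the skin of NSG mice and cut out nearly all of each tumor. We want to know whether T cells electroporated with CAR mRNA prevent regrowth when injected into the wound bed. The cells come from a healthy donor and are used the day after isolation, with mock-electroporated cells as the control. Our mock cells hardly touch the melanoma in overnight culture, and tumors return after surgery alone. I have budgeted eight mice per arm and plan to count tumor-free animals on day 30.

Unexpanded human T cells injected onto a tiny subcutaneous remnant can clear it without any CAR, in roughly 80–100% of mice, even when they barely kill in culture. Your day 30 count could therefore look excellent in both arms. Background regression tends to start around day 8, as mRNA CAR expression fades, so make tumor burden during days 2–8 your primary endpoint.

1. Check what remission would cost. For 80% power at two-sided 5% significance, each arm needs about 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² mice, where p₁ and p₂ are the remission rates. Assume 85–90% for your mock cells. Distinguishing 95% from 85% takes about 140 per arm, and there may be no late advantage at all.

2. Consider expanding both products for about five days. Expect less graft-versus-host disease and less background clearance, although about half of controls may still remit.

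3. Image after surgery and apply a fixed residual signal cutoff before randomizing. Aim for about 90% removal, since leaving a quarter can let every tumor progress.

4. Pilot each donor, measuring how long the CAR lasts, when mock regression starts, and the standard deviation σ of the change in log bioluminescence. Then lock your analysis window.

5. Image about every two days through day 8, and compare changes from the postoperative baseline against same-donor mock cells. To detect a difference Δ, use about 16(σ/Δ)² + 1 mice per arm. If Δ is 1.5 times σ, that rounds up to nine.

6. Add saline and irrelevant-CAR arms. Your product should pull away early from both T cell controls, because beating saline does not show CAR activity. Keep day 30 remission as a secondary endpoint.

Please do run the pilot. These expectations rest on few mice and donors in one glioblastoma model, and the early window is supported only for two doses of expanded cells.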